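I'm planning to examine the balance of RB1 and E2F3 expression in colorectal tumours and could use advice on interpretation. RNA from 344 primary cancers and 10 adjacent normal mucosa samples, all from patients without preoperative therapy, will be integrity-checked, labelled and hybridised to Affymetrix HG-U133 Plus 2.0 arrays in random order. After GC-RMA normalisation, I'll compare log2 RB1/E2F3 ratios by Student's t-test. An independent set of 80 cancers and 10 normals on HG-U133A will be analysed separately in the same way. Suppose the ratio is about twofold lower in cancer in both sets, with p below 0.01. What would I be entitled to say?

Your ratio divides signals from two different probe sets, each with its own hybridisation efficiency, so its absolute value is not a ratio of molecules. Could that create a difference between cancer and normal tissue? A fixed probe bias adds the same constant to every log2 ratio and cancels when you compare groups, while array-wide brightness cancels within each ratio. To manufacture a twofold shift, hybridisation or normalisation would have to move one transcript against the other by a whole log2 unit according to tissue type. With integrity-checked RNA, random processing order and each set normalised together, that is implausible, especially twice in separate cohorts. Array nonlinearity more often compresses real differences.

You would be entitled to say that RB1 mRNA relative to E2F3 mRNA is, on average, about twofold lower in untreated primary colorectal cancers than in adjacent normal mucosa, and that this replicated in an independent set. Report each set's mean log2 difference with its confidence interval, which will reflect the precision available from ten normals, and name the probe sets used.

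Show the two genes separately as well, since the ratio can fall through higher E2F3, lower RB1 or unequal changes in both. Word the conclusion in terms of transcripts, as pRB activity depends largely on phosphorylation. A reproducible shift in expression balance towards E2F3 is a fair description.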